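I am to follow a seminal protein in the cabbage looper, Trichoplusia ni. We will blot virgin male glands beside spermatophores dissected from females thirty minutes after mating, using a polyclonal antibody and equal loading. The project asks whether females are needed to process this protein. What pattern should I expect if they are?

I would expect smaller bands after mating, but the two lanes differ in more than one respect. Whenever secretions are mixed and delivered in a single event, a change could come from the mixture itself or from the recipient. Male secretions acting on each other could give the same bands, and I would wrongly declare the female necessary.

In Spodoptera exigua, males separated five minutes into copulation complete their spermatophores externally, and at least one protein is still cleaved, pointing to male proteases. I cannot assume either finding for loopers. I will first separate a few pairs gently at five minutes and check any products against natural spermatophores for bulb, neck and filling. If they are complete, I will blot them at matched ages, where cleavage would argue against needing her. Otherwise I will dissect immediately after mating and leave the protease's origin open.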